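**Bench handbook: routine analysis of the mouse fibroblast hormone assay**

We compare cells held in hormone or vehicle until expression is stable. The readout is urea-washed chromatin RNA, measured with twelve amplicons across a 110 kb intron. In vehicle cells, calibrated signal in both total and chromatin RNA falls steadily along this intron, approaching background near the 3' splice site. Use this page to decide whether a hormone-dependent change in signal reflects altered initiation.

Flat chromatin ratios can mislead when retained, slowly degraded lariats fill in the 3' end of an intron and cancel its nascent gradient. Here the total RNA decline shows that lariats are cleared much faster than polymerase travels, as is typical of long mammalian introns. The chromatin gradient is plainly intact too, so the standard analysis applies.

1. Normalize each sample to a stable reference, because unequal recovery would shift every amplicon and imitate an initiation change.
2. Calculate hormone/vehicle ratios for each amplicon, because this cancels primer-specific scaling. Omit measurements indistinguishable from background, since their ratios are unstable.
3. Plot the ratios against position with biological replicate errors, because the conclusion depends on how well the slope is known.
4. Read a uniform shift as altered productive initiation, and report the mean fold change. Splicing changes add or subtract a constant amount, so they cannot rescale a steep profile evenly.
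5. Make the usual elongation check by polymerase profiling, because signal in such a long intron largely reflects initiation divided by speed. An unchanged ratio of termination-window to gene-body reads supports unchanged speed, provided termination dwell time is constant.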